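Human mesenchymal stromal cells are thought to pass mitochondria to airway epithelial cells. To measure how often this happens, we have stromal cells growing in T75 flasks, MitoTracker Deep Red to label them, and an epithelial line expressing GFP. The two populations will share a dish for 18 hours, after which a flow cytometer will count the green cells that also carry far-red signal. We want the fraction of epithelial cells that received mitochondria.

Start from what the detector sees:

Recipient signal = autofluorescence + transferred mitochondria + escaped dye.

Rinsing mainly clears dye outside the donors, which go on releasing it from within. That dye stains the recipients' own mitochondria. Because it reaches every recipient, while organelles may reach only a few, the third term can swamp the second even after an hour's rest.

Leakage declines as loosely held dye leaves. It follows that donors should spend about a day shedding it into medium that you discard before they meet the recipients.

1. One day ahead, label attached donors with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C.
2. Clear external dye with a thorough PBS rinse and five 10 mL washes of growth medium.
3. Let internal dye escape into 12 mL dye-free medium at least overnight, preferably for 24 hours. This is the decisive step, so keep its duration fixed.
4. Remove what escaped by discarding the medium, rinsing with PBS, trypsinizing, neutralizing, centrifuging and washing the pellet twice in 10 mL medium.
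5. Count the donors and mix them 1:1 with recipients.

To estimate the remaining leakage, include donors in a 0.4 µm insert above recipients for all 18 hours of every experiment. Testing the last rinse would miss later release.

Background = % positive recipients beneath stained donors − % positive beneath unstained donors.

The 24-hour figure rests on microscopy with one dye and few cell types, so compare 1, 6, 16 and 24 hours on your cytometer. Choose an interval giving near-zero background, unshifted median fluorescence and donors that remain bright despite division.

Dye might still cross cell contacts. Look for discrete, moving mitochondria in confocal stacks and time-lapse images, since a uniformly stained network suggests leakage, and confirm key findings with a mitochondrially targeted fluorescent protein.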